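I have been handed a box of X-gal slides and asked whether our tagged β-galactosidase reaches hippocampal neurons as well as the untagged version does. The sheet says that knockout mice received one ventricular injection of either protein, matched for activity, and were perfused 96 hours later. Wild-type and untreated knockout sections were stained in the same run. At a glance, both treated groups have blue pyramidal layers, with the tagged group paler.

Before I trust weak neuronal staining, I need to know whether the enzyme had time to arrive. Brains taken within a day of a single ventricular dose can show mostly perivascular colour even when delivery is working, because hippocampal neurons need around 48 hours to become positive. These mice were perfused at four days, and the pyramidal layers already stain in both groups. Early collection is not a concern, so I can score the slides I have.

I will cover the labels, choose matching hippocampal levels and grade the neuronal layers, including CA3, separately from vessels. The untreated knockouts will set my background, and the wild types will show me the normal pattern. Then I will summarize the grades for each mouse and compare the groups.

If the tagged group is still paler under blind scoring, I will report that it gives less neuronal activity staining at 96 hours. I will describe the difference qualitatively, as suits this stain, and I see no need to request another cohort.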